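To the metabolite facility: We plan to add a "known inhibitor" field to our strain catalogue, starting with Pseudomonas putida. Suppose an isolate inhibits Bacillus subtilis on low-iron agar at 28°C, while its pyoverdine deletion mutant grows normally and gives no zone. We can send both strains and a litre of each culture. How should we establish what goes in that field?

Your lead comes from breaking one thing and seeing what disappears. Because cellular functions share equipment, a break can remove several, and the intended target gets credit for them all. A mutation used to separate the gene regulator YAP from its partner TEAD, for instance, also loosens its association with another partner, making TEAD seem essential for responses that don't need it.

Your catalogue could likewise credit pyoverdine with another molecule's work. Disabling its synthesis can abolish a separate antimicrobial activity, possibly through shared machinery, though the evidence comes from one strain. Suppression by iron wouldn't help, since iron shuts down that same pathway.

Please send both cultures. We will purify pyoverdine on C18, check it by HPLC, and test doses spanning your isolate's output on your indicator and agar, with solvent and iron-saturated controls. Meanwhile, measure pyoverdine and inhibition in both glucose minimal and casamino acids media, looking for production without activity. Enter "pyoverdine" only if realistic doses reproduce the zone and the activity purifies with it.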